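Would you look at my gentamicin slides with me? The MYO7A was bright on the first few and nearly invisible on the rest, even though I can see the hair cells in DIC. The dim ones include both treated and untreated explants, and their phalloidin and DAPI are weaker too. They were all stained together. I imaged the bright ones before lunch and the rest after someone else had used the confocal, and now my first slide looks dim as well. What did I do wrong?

Probably nothing in your staining. All three channels are weaker and your first slide now looks dim too, so the confocal was most likely left set differently. I'd check it in this order, using that first slide.

1. Open a morning image and reload its acquisition settings, or compare its metadata with an afternoon file. Look at laser power, gain, pinhole, detection windows, dichroic and scan speed. Compare raw pixel values too, in case only the display scaling changed.

2. Check the objective. Make sure it's the same one, clean it and the coverslip, and apply the correct fresh immersion medium. Oil on a dry lens or a moved correction collar can dim everything.

3. Look for a DIC analyzer or other element left in the light path, and take it out for fluorescence.

4. If it's still dim, try the facility's test slide or another microscope. A dim test slide, or your slides looking bright elsewhere, means it's one for the facility manager. Only if the instrument passes would I suspect fading and remount in fresh antifade.

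Keep the slides dark at 4 °C meanwhile. Once the signal is back, reimage the whole set in one session, with settings chosen on an untreated explant just below saturation. Don't use the afternoon images for counts or intensity, as the dimness could pass for gentamicin damage.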